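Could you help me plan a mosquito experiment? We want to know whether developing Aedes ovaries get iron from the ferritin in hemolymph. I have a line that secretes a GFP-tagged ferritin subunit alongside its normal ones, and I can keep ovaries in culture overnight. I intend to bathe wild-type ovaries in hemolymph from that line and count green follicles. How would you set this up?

I would measure relief of iron starvation. A ferritin cage carries a few tags for thousands of iron atoms, roughly a thousandfold less label per iron than tagged transferrin, and GFP might hinder uptake. Dark follicles would settle nothing.

Use iron-depleted ovaries with normal vesicle trafficking, and first validate a starvation marker in them. Compare medium alone with untagged hemolymph from iron-fed and iron-chelated donors. Also test transferrin-depleted hemolymph and free iron. Ferritin is implicated, indirectly, if recovery needs iron-fed donors, persists without transferrin, and is not matched by free iron.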